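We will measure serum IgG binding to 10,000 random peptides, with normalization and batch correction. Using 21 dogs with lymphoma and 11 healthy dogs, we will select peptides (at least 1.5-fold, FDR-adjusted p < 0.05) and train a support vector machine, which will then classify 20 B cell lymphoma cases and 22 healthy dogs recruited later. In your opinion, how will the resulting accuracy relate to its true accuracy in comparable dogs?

The signal begins as circulating IgG in each dog. Clotting removes cells and fibrinogen but leaves essentially all the IgG in serum, where it tolerates ordinary frozen storage well. Later recruitment could mean different storage times, but this would imitate disease only if handling differed substantially between cases and controls. Nothing described suggests that.

On the array, some antibodies bind, while weak binders and unbound protein wash away. The retained fraction is a selective sample of the repertoire, but the same selection applies to both cohorts. Normalization then discards overall brightness, and batch correction removes run offsets. These steps could inflate accuracy if test diagnoses informed the correction or if cases and controls occupied separate runs. Neither is part of the plan, and both are easily avoided.

Peptide selection next discards most of the measurements. With 10,000 candidates and 32 dogs, some retained differences will be exaggerated, and the support vector machine may fit them. This would be serious if those same dogs supplied the final score. Here, however, the 42 later dogs contribute to neither selection nor training, so chance features gain no systematic advantage. Any overfitting appears as test errors, as it should.

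Finally, the predictions become a percentage for B cell cases and healthy dogs. If the training set includes T cell disease, the classifier may be less well tuned to this group, but the test still measures its actual performance there.

The resulting accuracy should therefore be an approximately unbiased estimate of this classifier's true accuracy in comparable B cell lymphoma and healthy dogs. Each error moves it by about 2.4 percentage points, and a result near 90% would have a 95% interval of roughly 78% to 96%. It will not establish performance for T cell lymphoma or against other illnesses.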